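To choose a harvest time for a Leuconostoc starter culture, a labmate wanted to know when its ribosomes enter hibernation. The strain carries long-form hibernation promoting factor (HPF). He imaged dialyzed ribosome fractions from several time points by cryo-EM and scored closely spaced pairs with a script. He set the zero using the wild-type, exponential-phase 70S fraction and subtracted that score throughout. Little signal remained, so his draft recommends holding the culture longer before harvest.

The recommendation should wait, because the subtraction may have removed the very thing being measured. With long HPF, a 70S fraction from growing cells can display numerous true dimers after dialysis. Most likely, single ribosomes bearing a two-copy HPF bind vacant ribosomes once the gradient is over.

The main repair is to replace the zero. He should prepare ribosomes from a strain without HPF, or without its C-terminal dimerization domain, and image them at a matched concentration. The wild-type 70S fraction becomes an experimental sample, to be screened for dimers alongside the 100S material.

He should then reanalyze the images in this order.

1. Label dimers (D) and monomers (M) manually in part of every dataset, and express pairing as 2D/(2D+M).
2. Check the script against those labels. Whole-dimer picks tend to miss the thin center, and classification may not clear out single ribosomes. Use hand picking in that case.
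3. Replace proximity with a repeatable 30S–30S contact as the test of a dimer, accepting a range of rotations, and correct the counts.
4. Run a shared classification of 70S-derived and 100S-derived pairs with their origins recorded. If they spread through the same classes, combine them for reconstruction.
5. Apply a soft mask to one ribosome or subunit if a detailed map is needed.

Even corrected counts describe purified material on a grid. Pairs can form or break after fractionation, so these numbers alone cannot date hibernation inside cells or set a harvest time. That decision needs separate evidence, such as the survival of cultures harvested at each time.

The effect has support from only one species and protocol, so he should test it here. He can blot the dialyzed 70S fraction for HPF and load it on a second gradient. If a 100S peak emerges, his supposed zero contained dimers before it ever reached the grid.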